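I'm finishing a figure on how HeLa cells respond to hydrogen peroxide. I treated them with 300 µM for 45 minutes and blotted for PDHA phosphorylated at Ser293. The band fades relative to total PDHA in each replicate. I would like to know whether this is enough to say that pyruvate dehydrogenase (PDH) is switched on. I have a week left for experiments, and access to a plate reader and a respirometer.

Your enzyme is more likely to be inhibited. Its DLAT subunit carries three cysteines whose reversible oxidation can outweigh the loss of inhibitory phosphate. The respirometer alone won't settle this, because peroxide can boost oxygen use through glutamine.

Spend the first days on a direct activity assay. Treat equally dense plates for identical times, prepare mitochondria with phosphatase inhibitors, and express the PDH rate per unit protein. Read the kit's buffer ingredients first, since DTT or another reductant could undo the inhibition.

Next, repeat the treatment with dichloroacetate and, separately, Trolox, each with its own peroxide-free control. A deficit that survives kinase inhibition by dichloroacetate argues against phosphorylation as the cause. Recovery with Trolox supports oxidation, although this antioxidant can also lower phosphorylation.

Reports from other groups are mixed, and the strongest mechanistic evidence comes from HEK293T cells, so let your HeLa assay decide. Until then, the legend should read: "Peroxide reduced inhibitory PDHA phosphorylation; PDH activity was not measured and may nevertheless have decreased through DLAT oxidation."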